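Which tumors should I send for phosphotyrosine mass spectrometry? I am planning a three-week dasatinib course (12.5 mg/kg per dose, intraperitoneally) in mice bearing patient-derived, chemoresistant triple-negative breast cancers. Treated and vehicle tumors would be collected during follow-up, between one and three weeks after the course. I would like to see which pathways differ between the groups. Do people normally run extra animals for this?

Profile the follow-up tumors against their vehicle controls before you dose any extra animals. Going by dasatinib's short half-life would lead you to discard informative samples. In these models, Src family kinases, their substrates and other dasatinib targets still carry less phosphorylation throughout your collection window. The same is true of tumors that regrow on treatment, so the decrease does not demonstrate growth control. Flash-freeze three to five tumors per arm for each model, write down how long each has been off drug, and send those.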